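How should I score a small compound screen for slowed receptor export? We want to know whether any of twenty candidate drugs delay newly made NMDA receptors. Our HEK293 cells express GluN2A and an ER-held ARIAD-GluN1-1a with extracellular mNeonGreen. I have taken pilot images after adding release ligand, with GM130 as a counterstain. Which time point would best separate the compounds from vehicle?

Most people would score GM130 colocalization, but vehicle and blocker may both give flat lines. GluN1/GluN2A gets to the plasma membrane without visibly collecting in that compartment, although GluN1/GluN3A does collect there.

Fix at 60 minutes and apply anti-mNeonGreen without detergent, followed by a far-red secondary. After subtracting background, calculate far-red over green per cell, relative to released vehicle wells. Include unreleased wells as your baseline.

This behavior isn't consistent across laboratories, so try both measurements on vehicle-treated cells before committing your compounds.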